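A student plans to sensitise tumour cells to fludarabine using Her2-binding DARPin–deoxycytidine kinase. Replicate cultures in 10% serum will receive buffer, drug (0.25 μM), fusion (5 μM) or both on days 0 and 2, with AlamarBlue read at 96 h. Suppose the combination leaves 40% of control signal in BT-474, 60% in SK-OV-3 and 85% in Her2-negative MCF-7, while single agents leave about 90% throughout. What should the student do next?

Your single agents predict roughly 81% of control signal if they act independently. MCF-7, at 85%, is about there, whereas SK-OV-3 and especially BT-474 fall well below it.

Could 5 μM enzyme produce that pattern without Her2? Direct toxicity is too small, since fusion alone costs only about 10% in every line. Activation in the medium is also unlikely. Classic enzyme-prodrug schemes rely on an enzyme that works outside cells and releases a permeant product, but this kinase needs ATP or UTP, which is scarce in medium, and makes a charged product that enters cells poorly. Nonspecific pinocytosis is more plausible at this concentration, but it should also operate in MCF-7, which shows no extra effect. It would have to be much more productive in both Her2-positive lines, which is possible across unrelated lines but is the less likely explanation.

The readout also deserves a thought. AlamarBlue tracks cell number when reducing activity per cell stays fairly constant, and cells arrested by a nucleoside analogue can enlarge and keep metabolising. That would tend to understate the loss of cells, so it is unlikely to create this pattern, though it means 40% signal cannot be read as 60% killed.

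I would treat the result as good initial evidence of Her2-selective sensitisation and have the student confirm the mechanism next. In BT-474 and MCF-7, run a fludarabine dose response with and without fusion, then titrate the fusion downwards, since 5 μM is probably far above receptor saturation. Include kinase on a non-binding DARPin, a catalytically inactive fusion, and competition with excess free DARPin, with a competitor-only control. I expect sensitisation to need both binding and kinase activity. Add cell counts and an apoptosis or clonogenic assay to distinguish arrest from death before moving towards animals.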